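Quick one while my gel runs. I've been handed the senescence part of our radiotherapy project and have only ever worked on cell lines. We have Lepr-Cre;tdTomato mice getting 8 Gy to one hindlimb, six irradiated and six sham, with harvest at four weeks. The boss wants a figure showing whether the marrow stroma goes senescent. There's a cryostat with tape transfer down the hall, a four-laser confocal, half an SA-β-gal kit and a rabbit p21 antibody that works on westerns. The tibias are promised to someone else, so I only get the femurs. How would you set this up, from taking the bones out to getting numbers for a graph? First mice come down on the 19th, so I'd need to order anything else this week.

I'd score p21 and lamin B1 loss in Tomato-positive cells, supported by SA-β-gal. Irradiation increases adipocytes, which inherit Tomato, can resemble stroma and might carry the signal, so score them separately. Order a knockout-validated mouse p21 antibody (HUGO291, rat), rabbit anti-lamin B1, rabbit anti-perilipin, goat anti-LepR, donkey 488 and 647 secondaries, EDTA and tape.

Fix femurs in cold 4% PFA for four hours, decalcify in 0.5 M EDTA, pH 7.4, for 48 hours at 4°C, leave in 30% sucrose overnight and embed in OCT. Cut 10 µm longitudinal sections.

Run SA-β-gal promptly (pH 6, 37°C, no CO2), since activity fades. Immunostain adjacent sections overnight, pairing p21 with each other antibody, and add DAPI, piloting on spare irradiated tissue with secondary-only controls.

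Count at least 200 Tomato-positive marrow cells across three sections, blind, excluding bone-lining cells. Use z-stacks to assign nuclei to perilipin-positive adipocytes or LepR-positive stroma. Plot percentage p21-positive and cell density for each type, plus overall percentage lamin B1-low, one point per mouse. Compare against sham, keeping contralateral femurs as internal controls.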